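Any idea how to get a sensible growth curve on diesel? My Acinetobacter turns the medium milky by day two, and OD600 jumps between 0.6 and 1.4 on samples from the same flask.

I'd switch from OD600 to total cell protein. The milkiness is almost certainly emulsified diesel, since many Acinetobacter strains make emulsifiers and the droplets scatter light. Cells also stick to the oil and clump, so no two samples match.

1. Set up identical small flasks, such as 10 mL of medium with 0.5% diesel, and harvest three whole flasks per time point. Include uninoculated and no-carbon controls.
2. Sample at zero, every four to six hours on day one, then twice daily, as much of the growth may precede the milkiness.
3. Spin at about 10,000 g for 10 minutes and wash the pellet with saline. Check the floating cream under a microscope. If it is full of cells, collect them on a 0.2 µm polycarbonate filter, rinse, and add it to the pellet.
4. Lyse in 0.1 M NaOH at 90 °C for 15 minutes, clarify, and run a BCA assay against BSA standards treated the same way.
5. Plot protein per mL of culture on a log scale.

If oil still gives high blanks, use plate counts, vortexing and diluting in saline with about 0.05% Tween 80 to disperse the cells. These are also more sensitive at early time points. If you have a respirometer, CO2 production gives a useful activity curve without sampling the emulsion at all.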